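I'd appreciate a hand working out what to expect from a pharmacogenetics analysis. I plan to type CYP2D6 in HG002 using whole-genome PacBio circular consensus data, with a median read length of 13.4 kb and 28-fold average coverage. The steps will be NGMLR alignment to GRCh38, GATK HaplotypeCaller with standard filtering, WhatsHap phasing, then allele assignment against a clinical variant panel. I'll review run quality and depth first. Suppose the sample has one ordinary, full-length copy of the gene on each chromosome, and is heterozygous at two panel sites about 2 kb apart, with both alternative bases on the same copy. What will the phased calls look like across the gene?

If this analysis returned the wrong diplotype despite good run quality and depth, the first step to suspect would be read placement. The neighbouring pseudogene CYP2D7 shares over 90% of its sequence with CYP2D6, and misplaced reads could supply convincing false variants while coverage still looked acceptable.

For that to happen, several reads would have to fit the wrong locus about as well as their own. A few percent divergence over a gene of roughly 4.3 kb gives well over a hundred distinguishing positions, whereas circular consensus reads have error rates of around 1% or less. A 13.4 kb read also extends far into the flanks, adding further positional information. Misplacement is a serious concern for short reads or rearranged alleles, but it is unlikely with these reads and two ordinary gene copies.

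A second possibility is too little linkage between the heterozygous sites. As a rough estimate, the number of reads spanning both is 28 × (13.4 − 2)/13.4, or about 24, giving around 12 per chromosome. Roughly 19 should span the entire gene. Reversing the phase would require most of the linking reads to be wrong in a coordinated way, which occasional sequencing errors will not achieve. The remaining errors are mainly homopolymer indels, which might leave a stray call but should not disturb the linkage between two substitutions.

The expected result is therefore a single phase block containing both panel sites and any other well-supported heterozygous variants across CYP2D6. Both sites should read 0|1, or both 1|0, with the same phase-set identifier, the orientation being arbitrary. One haplotype will carry both alternative bases and the other both reference bases, with any homozygous variants shared. Allele assignment should recover the true cis arrangement without appreciable interference from CYP2D7.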